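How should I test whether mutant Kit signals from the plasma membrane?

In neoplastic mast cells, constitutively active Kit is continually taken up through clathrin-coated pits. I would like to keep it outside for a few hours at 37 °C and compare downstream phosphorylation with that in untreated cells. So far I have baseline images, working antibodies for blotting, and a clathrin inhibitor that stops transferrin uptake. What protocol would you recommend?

Best answer: Active Kit appears to have a second way into the cell. Its usual clathrin route involves little ubiquitination and slow turnover, but closing that route shifts it into raft-dependent uptake, with more ubiquitin and faster destruction. Your inhibitor alone can visibly deplete mature Kit within three hours, and you might attribute weaker signalling to location when there is just less receptor. AP-2 knockdown has the same drawback.

You need to shut both entrances and show that the receptor survives.

1. Dissolve Pitstop 2 and filipin separately in DMSO. Prepare the filipin fresh and keep it dark.
2. Arrange vehicle, Pitstop 2 only, filipin only and combined treatments, with one set for microscopy and another for lysis.
3. Use Pitstop 2 at 50 µM and filipin at 1 µg/mL. Add them at the same moment in the combined arm, and leave all treatments on for three hours at 37 °C.
4. Fix the microscopy set for 20 minutes in 4% paraformaldehyde, permeabilise, and stain for Kit and transferrin receptor.
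5. Blot the lysates for both receptors and PI3K p85, separating mature Kit at about 160 kDa from immature Kit at about 145 kDa.
6. Calculate (mature Kit/p85 in the treatment) ÷ (mature Kit/p85 in vehicle). Expect a decrease with Pitstop 2, little change with filipin, and recovery towards one with both.
7. Accept retention only when the mature band is preserved and Kit stains the plasma membrane. Your transferrin assay cannot establish either point.
8. Normalise each phosphoprotein to its total, and inspect the filipin-only arm for effects of cholesterol disruption.

If the band is not rescued, titrate filipin while monitoring membrane integrity, and consider drug sequestration by serum.

Support for the rescue is narrow, results differ among labs, and the signalling consequences are unsettled. Let the four conditions tell you whether it works in your cells.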